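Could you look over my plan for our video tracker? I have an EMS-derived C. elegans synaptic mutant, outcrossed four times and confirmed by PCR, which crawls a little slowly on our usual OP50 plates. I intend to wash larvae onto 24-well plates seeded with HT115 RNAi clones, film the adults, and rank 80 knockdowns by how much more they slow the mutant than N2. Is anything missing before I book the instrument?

Outcrossing on OP50 and genotyping is standard, but it can miss a second mutation that is nearly silent on that food. The stock RB2355 carries one in the copper importer gene *chca-1*, whose loss severely delays growth and reduces movement on HT115 without any RNAi. Your tracker would credit such a defect to the synaptic gene.

First obtain an independent allele, ideally a CRISPR deletion in your N2 if your mutant is a null. Grow it beside N2 and several outcrossed homozygous lines on both OP50 and pure empty-vector HT115. Use bleached eggs, since washed larvae bring bacteria along and even 1% OP50 can mask the defect.

Time development to mid-L4, allowing at least five days, then film adults matched by stage. Keep lines that behave like the independent allele on HT115. If all of yours do worse, suspect a linked mutation and use the new allele. Compare each knockdown with its own genotype on empty vector.

One stock cannot tell us how common this is, so let these plates decide for yours.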